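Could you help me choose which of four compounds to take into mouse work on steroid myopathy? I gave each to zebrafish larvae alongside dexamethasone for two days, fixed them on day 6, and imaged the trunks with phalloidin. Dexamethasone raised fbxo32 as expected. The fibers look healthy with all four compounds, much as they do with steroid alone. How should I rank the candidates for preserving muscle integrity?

You cannot rank protection until the steroid-only group has damage to prevent. Its fibers may be fragile yet stay attached because resting larvae barely load them. Rerun the plate, and just before anesthesia and fixation, let the fish swim at 39 °C for an hour. Treat that exposure as provisional, adjusting it so steroid alone causes mild detachment while vehicle leaves muscle nearly intact. Keep unheated wells too. Then rank compounds by how far they reduce blinded detachment counts under heat. Watch the swimming, because a sedating compound could look falsely protective.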